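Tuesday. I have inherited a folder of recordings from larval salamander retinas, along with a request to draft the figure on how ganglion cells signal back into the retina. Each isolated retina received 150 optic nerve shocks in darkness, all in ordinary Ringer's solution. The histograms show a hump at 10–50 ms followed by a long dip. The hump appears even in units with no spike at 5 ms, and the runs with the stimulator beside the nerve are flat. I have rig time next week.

My instinct is to label the hump "spread through gap junctions", but what would justify that? The flat runs tell me only that the nerve must be stimulated. The missing 5 ms spikes tell me only that I saw no antidromic activation. Shocking the nerve could still leave those cells briefly more excitable. For now, my caption can say that the hump depends on nerve stimulation, with its mechanism open.

Next week I need a verdict on each phase. I'll keep units firing above 1 Hz, so that dips are visible, and repeat the shocks before and during 100 µM meclofenamic acid. I'll compare hump and dip individually with the 320 ms preceding the shock.

I expect this gap-junction blocker to erase the dip and leave the hump. That would make the dip my better evidence of feedback, and coupling alone an unlikely source of the hump. If both remain, I can't assume the drug worked.

Even then, intrinsic excitability stays a hypothesis. I won't have excluded residual coupling, excitatory synapses or efferents.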